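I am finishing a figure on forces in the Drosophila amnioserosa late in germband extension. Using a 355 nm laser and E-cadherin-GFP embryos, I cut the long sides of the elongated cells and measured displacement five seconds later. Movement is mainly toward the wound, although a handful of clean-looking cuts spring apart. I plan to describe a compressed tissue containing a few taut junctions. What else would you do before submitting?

Hold back the claim about taut junctions. Amnioserosa nuclei often reach under cell borders, so a cut that looks clean in cadherin can hit one, and such hits correlate with springing apart. Describe your present outward cases as possibly artefactual. Repeat with histone-RFP alongside cadherin, checking a fresh stack to place each shot farther from any nucleus than your laser damage reaches. Add intentional shots over nuclei to test the correlation. Reimage, have someone unaware of the movement identify hits, and tabulate them against direction. Revisit local tension only if junctions still open with nuclei unharmed.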